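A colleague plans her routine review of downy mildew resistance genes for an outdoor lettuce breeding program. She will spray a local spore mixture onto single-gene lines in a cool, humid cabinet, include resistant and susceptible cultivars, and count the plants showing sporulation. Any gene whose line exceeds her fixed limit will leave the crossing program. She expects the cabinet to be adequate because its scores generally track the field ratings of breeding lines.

Run the lines and a susceptible control in both cabinet and local field before removing genes, with one inoculum batch and similar plant numbers, then compare pass or fail for each line. In wheat bunt, some field-effective genes fail indoors despite sound checks and good correlation. Indoor conditions there may weaken particular genes, or more efficient infection may expose rare virulent races. Lettuce need not behave the same way, so keep using the cabinet wherever verdicts match. For cabinet-only failures, I suggest retaining the gene with other effective ones through another field season.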